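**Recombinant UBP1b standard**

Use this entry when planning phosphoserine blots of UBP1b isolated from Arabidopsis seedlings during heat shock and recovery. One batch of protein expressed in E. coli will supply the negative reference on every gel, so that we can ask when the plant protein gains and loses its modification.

1. Test each batch, because UBP1b can arrive from E. coli already phosphorylated.
2. Digest 10 nmol with 2000 units of lambda phosphatase (50 µL buffer, 2 mM MnCl2, 30 °C, 1 hour) to lower the signal.
3. Blot 5 µg treated and untreated, since removal looks only partial, though it hasn't been measured. Include a known phosphoprotein to check reagents.
4. Remove the phosphatase to protect neighbouring samples.
5. If signal remains, it may be phosphate, so require mass spectrometry or Phos-tag confirmation before calling the batch unphosphorylated.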